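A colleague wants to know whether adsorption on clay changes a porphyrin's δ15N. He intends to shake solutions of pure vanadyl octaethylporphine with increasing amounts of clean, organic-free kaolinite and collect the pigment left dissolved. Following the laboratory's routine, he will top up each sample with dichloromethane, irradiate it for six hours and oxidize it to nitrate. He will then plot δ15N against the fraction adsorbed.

A quick reading of that plot could mistake blank nitrogen for fractionation. As clay removes more pigment, the blank makes up more of each sample and pulls δ15N toward its own value. Topping up for irradiation worsens this, at around 0.13 nmol N per mL.

That addition is avoidable. Unirradiated pure vanadyl octaethylporphine releases almost all its nitrogen as nitrate when digested with 0.05 M K2S2O8 in 0.5 M NaOH.

He should take similar, small pigment amounts, evaporate them under high-purity N2 and use that reagent, made with recrystallized persulfate. An autoclave run of 55 min at 120°C is a sensible first setting. Blanks need the same clay contact and solvent volume as their samples, and both nitrate amount and δ15N need correcting by mass balance.

Pigments extracted from real sediment would keep the UV step until side-by-side aliquots, half of them irradiated, showed the same corrected yield and isotope value. For this pure compound, the plan should go ahead with matched blanks and without the top-up or irradiation.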